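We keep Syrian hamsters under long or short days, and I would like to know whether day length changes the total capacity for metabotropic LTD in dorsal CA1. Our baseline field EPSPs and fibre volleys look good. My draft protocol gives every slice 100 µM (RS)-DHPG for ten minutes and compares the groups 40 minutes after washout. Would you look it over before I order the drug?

The depression in each slice reflects both how much LTD the tissue can express and how strongly your dose recruits it. In adult rat CA1, 100 µM recruits only about half, with a dorsal midpoint near 120 µM. If hamsters are similar, day length could change your readout by shifting sensitivity while leaving capacity untouched.

Order enough to work at 1 mM, which takes about 3.7 mg per 20 ml. Dissolve it freshly in saline and check the pH. The rat estimates rest on little evidence and may not transfer, so assign separate slices in both groups to vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM.

Plot EPSP slope against fibre volley amplitude before and after treatment, and calculate LTD as 100 × (1 − gradient after / gradient before). Fit Hill curves with free slopes, then compare maxima and EC50 values separately using extra sum-of-squares F tests.

Interpret a maximum as capacity only if it is tightly estimated and 3 mM matches 1 mM. Finally, make sure volleys stay stable and that blocking mGlu1 and mGlu5 together prevents the high-dose effect.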